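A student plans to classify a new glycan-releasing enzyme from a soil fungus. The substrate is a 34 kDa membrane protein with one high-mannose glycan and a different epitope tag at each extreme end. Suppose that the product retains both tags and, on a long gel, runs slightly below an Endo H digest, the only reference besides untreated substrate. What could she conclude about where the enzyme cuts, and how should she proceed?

Contaminating protease is the obvious concern, but clipping either end would remove a tag, and both are retained.

The harder issue is that a small displacement is being interpreted against only one reference. It is tempting to decide by arithmetic which changes could be visible. However, migration depends on detergent binding, shape and charge as well as mass, so a change that seems negligible on paper may be detectable.

Here the reference still carries one GlcNAc, weighing 203 Da. If the student regards it as effectively sugar-free, she will dismiss the lower band as uneven running, and may class her enzyme as Endo H-like when it actually removes the entire glycan.

A membrane protein of this size can run visibly higher after Endo H than after PNGase F. Mass is probably only part of the reason, and PNGase F's conversion of asparagine to aspartate may contribute. Since the evidence is qualitative and from one protein, complete removal is so far only a reasonable hypothesis.

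She should digest the substrate to completion with each known enzyme and run the products in adjacent lanes, with her unknown beside PNGase F and all bands thin and similarly intense. If the references separate reproducibly, a match to PNGase F supports removal of the innermost sugar. If they do not, the gel cannot locate the cut, and she needs mass spectrometry.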